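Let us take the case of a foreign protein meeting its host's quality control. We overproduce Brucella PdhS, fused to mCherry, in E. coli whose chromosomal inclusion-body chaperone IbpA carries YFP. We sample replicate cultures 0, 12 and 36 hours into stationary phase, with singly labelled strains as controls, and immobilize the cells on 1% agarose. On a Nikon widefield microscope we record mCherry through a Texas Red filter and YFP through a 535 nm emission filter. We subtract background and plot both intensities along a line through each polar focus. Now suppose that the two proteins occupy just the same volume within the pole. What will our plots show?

A widefield microscope blurs each point of light into a spot roughly 250 nm across, assuming a good oil objective. Each line profile is therefore the true distribution of the protein, smoothed by that blur. If two proteins fill the same volume, we are smoothing the same shape twice, with slightly more blur in red because of its longer wavelength.

Might changing filters displace one image enough to make the proteins seem separate? With a colour-corrected objective and well-aligned filters, we expect a shift of roughly tens of nanometres, about a pixel or less. Our focus will appear at least several times wider than that, so the curves will still overlap almost entirely. Such a shift would also point the same way across neighbouring cells, whichever way their poles face, so it could not consistently place one protein nearer the tip. It would matter for measuring nanometre separations, but it will not change our comparison.

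Our plots will thus show two peaks that rise and fall together, with maxima at essentially the same position and similar widths. Their heights will differ with protein abundance, fluorophore brightness and exposure, and any free protein will raise the baseline on the cytoplasmic side. Once we scale each peak to its own maximum, the red and yellow curves will nearly superimpose, at every time point at which the proteins share that volume.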